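A rubber left hand lies beside a volunteer's real right hand, and both are stroked together. The mismatch weakens the sense of owning the fake, though touch still seems to come from both. Combine the two ratings and the difference fades. It is a hazard of any summary that mixes a sensitive ingredient with an indifferent one.

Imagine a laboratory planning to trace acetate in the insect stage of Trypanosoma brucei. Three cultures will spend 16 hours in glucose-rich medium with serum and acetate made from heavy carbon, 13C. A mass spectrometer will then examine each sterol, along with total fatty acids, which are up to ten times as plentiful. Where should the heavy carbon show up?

The instrument's percentage is just such a summary, and every unlabelled molecule drags it toward the natural level. Fresh fatty acids are the sensitive ingredient, while those inherited or taken from serum are the indifferent one. An abundant product can thus seem not to be manufactured at all.

The label will appear in the sterols that the cells make, while fatty acids stay near the natural 1.5%. Surprisingly, each class receives about the same amount of acetate. The size of the fatty acid pool probably hides its share, though this may not be the whole explanation. To see it, the laboratory should use radioactive 14C, which is practically absent from nature. Add 10 µCi of labelled acetate to 5 ml containing 4 mM acetate, wait 16 hours, then separate fatty acids from sterols and count their radioactivity.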